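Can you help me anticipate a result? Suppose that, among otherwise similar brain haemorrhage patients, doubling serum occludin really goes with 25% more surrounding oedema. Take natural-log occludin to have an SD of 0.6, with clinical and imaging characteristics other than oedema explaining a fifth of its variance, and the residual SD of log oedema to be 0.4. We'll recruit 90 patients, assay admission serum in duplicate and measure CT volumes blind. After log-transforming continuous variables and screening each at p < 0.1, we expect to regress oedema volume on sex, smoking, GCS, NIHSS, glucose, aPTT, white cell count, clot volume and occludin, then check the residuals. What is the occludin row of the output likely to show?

GCS, NIHSS and clot volume all reflect severity, so collinearity is the first thing to size up. Their overlap may make their own coefficients imprecise, but occludin's precision depends on how well the other predictors explain occludin. At a fifth of its variance, the variance inflation factor is 1/0.8 = 1.25. That widens its standard error by only 12%, far too little to destabilise the estimate.

With both variables on natural-log scales, the expected coefficient is ln(1.25)/ln(2), or about 0.32. Occludin's SD after adjustment is 0.6 × √0.8, or about 0.54, giving a standard error of roughly 0.4/(0.54 × √90) = 0.08.

The row should therefore show a coefficient near 0.32, a standard error near 0.08, t around 4 on 80 degrees of freedom, and a 95% confidence interval of roughly 0.16 to 0.48, with p typically below 0.001. Your sample's estimate will vary, but occludin is very likely to emerge as an independent positive predictor, at about 25% more oedema per doubling (interval roughly 12–40%).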